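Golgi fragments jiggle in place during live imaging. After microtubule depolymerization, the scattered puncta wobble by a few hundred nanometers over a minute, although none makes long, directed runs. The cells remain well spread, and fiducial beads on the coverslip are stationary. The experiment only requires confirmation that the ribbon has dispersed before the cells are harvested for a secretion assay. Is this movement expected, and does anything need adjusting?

Yes, this movement is expected, and nothing needs adjusting. Without microtubules, Golgi mini-stacks lose their long-range motor-driven transport, but they are still jostled by thermal motion, actomyosin activity and movement of the neighboring ER. A wobble of a few hundred nanometers over a minute fits that well. The stationary beads rule out stage drift, the absence of directed runs is consistent with successful depolymerization, and the well-spread cells give no reason to suspect toxicity.

To confirm dispersal, a single image or short z-stack from several fields is enough. Look for puncta scattered through the cytoplasm with no continuous perinuclear ribbon, alongside a vehicle control imaged with the same settings. Scoring about 50 to 100 cells gives you a percentage for the record, and exposures of around 100 to 200 milliseconds will make blur from the wobble negligible.

You can go ahead with the harvest. If you are using a reversible drug such as nocodazole, keep it at the same concentration in the washes and secretion medium, because microtubules regrow within minutes of washout and the fragments then start to recluster.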